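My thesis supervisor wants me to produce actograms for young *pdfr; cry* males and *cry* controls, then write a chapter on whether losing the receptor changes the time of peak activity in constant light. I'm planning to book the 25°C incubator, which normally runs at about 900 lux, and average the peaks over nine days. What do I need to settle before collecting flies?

I should compare the genotypes at both 30 and 1,000 lux, and take phase from day two. Bright light nearly erases the roughly six-hour delay these double mutants show in dim light. At the usual setting I could write "little effect" and never suspect anything, since *cry* controls peak at almost the same time throughout that range. Averaging nine days would also mix in days when the mutant rhythm has faded.

That makes four groups of about 30 males, with matched backgrounds, running together. I'll measure lux and irradiance where the tubes sit, give five days of 12:12 light-dark, and then record nine days of constant light.

Each fly gets a cosine fit for day two. If a group's peaks cluster, I'll take their circular mean. Mutant minus control then gets wrapped as ((difference + 12) mod 24) − 12. Days three to nine are for period and rhythmicity.

If the gap differs between my two settings, I'll add 100 and 300 lux. The chapter will report activity timing separately for every intensity.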